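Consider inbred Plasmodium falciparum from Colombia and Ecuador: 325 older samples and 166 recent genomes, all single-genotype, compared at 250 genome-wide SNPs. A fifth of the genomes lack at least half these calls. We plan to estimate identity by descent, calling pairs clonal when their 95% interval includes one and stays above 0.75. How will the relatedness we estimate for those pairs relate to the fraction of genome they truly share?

Relatives inherit their genomes in long segments, and we estimate identity by descent from runs of matching alleles, allowing for chance matches through population allele frequencies. Single-genotype infections are haploid, so no phasing is needed. Across a 23 Mb genome, 250 SNPs give roughly one marker per 90 kb, or about 6 centimorgans, which is fine enough to detect most of the segments that distinguish close relatives.

We might worry that missing calls leave too few markers to tell clones from those relatives. If unrelated parasites differ at roughly a third of sites, a pair sharing half its genome should show about 40 mismatches across the full panel and 20 across half of it. A pair sharing three quarters should show about 20 and 10, whereas a clone should show almost none. Halving the markers thus widens the uncertainty by up to roughly 40% but leaves these cases well separated. Inbreeding makes very close relatives more common, but those that pass as clones will still share nearly all their genome.

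Missing calls also create no mismatches, and their usual effect is to widen the interval, making our 0.75 requirement harder to meet. Only when a pair has a few dozen jointly called sites or fewer does a perfect match become weak evidence, and we can recognise such pairs from their marker counts. The badly incomplete genomes number about 33 of our 491 samples, and only the worst would reach that point.

We therefore expect the estimates for pairs called clonal to track true sharing closely. They will lie at or near one, and the true fraction will typically be within several percentage points, sometimes a little lower because short differing segments fall between markers. We can treat these pairs as clones or near-clones sharing all or almost all of their genome.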